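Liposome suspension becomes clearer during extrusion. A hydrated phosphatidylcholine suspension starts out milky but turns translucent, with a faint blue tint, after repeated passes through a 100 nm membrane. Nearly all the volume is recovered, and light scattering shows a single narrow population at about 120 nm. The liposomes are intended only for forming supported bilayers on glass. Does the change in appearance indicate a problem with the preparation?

No, that is what successful extrusion looks like. The large multilamellar vesicles that made the suspension milky have become small ones, which scatter much less light and favour blue wavelengths. A narrow peak at 120 nm is typical for a 100 nm membrane, and your volume recovery is reassuring.

Go ahead with the bilayers. Apply about 0.1 to 0.5 mg/mL lipid in buffer with 150 mM NaCl to freshly cleaned, hydrophilic glass for 30 minutes, above the lipid's transition temperature. Adding 2 mM calcium chloride in a phosphate-free buffer helps if fusion is slow. Rinse well, and keep the surface submerged because air destroys the bilayer.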